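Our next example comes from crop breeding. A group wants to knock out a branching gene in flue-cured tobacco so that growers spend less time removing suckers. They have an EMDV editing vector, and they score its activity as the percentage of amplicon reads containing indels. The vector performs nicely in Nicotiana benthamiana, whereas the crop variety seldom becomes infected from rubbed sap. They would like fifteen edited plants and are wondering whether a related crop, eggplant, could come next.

Notice that only one species accepts sap easily. Make that species, N. benthamiana, the scion, put tobacco below it, and inoculate the scion once the union has healed for seven days. Reversing them, as source-sink logic suggests, sacrifices roughly two thirds of the editing. Next, measure the rootstock leaves and halve the result, since infected cells apparently make shoots less readily. Leaves at 60% would call for fifty regenerants and some reserve. These rules have thin support even in tobacco. For eggplant, if rubbing fails, try both orientations and let measured editing decide.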